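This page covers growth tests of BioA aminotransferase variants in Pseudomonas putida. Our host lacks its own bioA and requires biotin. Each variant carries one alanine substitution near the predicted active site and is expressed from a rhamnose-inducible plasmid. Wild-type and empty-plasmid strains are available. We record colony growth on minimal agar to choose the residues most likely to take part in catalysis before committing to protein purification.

1. Find the lowest rhamnose level, starting from none, at which the wild type grows well without biotin and the empty plasmid fails. Score every variant there. Biotin is needed only in traces, so full induction can make a severely damaged enzyme look normal.
2. Include 0.1 U/mL avidin in biotin-free agar, because contaminating vitamin also supports growth.
3. Streak in parallel on fully induced biotin-free agar to detect residual activity, and on biotin agar without avidin to establish viability.
4. Shortlist viable variants that need full induction or fail at both levels. Either behavior fits loss of a catalytic residue.
5. If every variant grows without rhamnose, move to a lower-copy plasmid and retest the wild type before dismissing any position, since background expression may be too high.
6. Assay shortlisted proteins against wild type across a dilution series. Poor stability can imitate a catalytic defect in cells, and concentrated enzyme can conceal one in vitro.

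This precaution rests on limited evidence from esterases. Comparing steps 1 and 3 will show whether induction hides defects in BioA.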